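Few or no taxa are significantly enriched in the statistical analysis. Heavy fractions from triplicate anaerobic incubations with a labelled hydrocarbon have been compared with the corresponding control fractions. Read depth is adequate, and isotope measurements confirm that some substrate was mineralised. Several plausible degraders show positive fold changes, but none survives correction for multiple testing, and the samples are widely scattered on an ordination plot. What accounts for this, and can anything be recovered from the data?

The likeliest cause is low power, with three divergent replicates and too many tests. Some signal is probably recoverable.

- Different degraders may dominate each bottle. Compare heavy with light fractions within each gradient, looking for shifts absent from controls.
- Heavy fractions may differ in density or contain mostly contaminants. Match them by measured density and check blanks and 16S copy numbers.
- Labelling may be weak, because anaerobes assimilate little carbon. Sequence intermediate fractions too.
- Bottles harvested together may be at different growth stages. Methanogenic cultures on uniformly 13C-labelled long-chain alkanes can lag weeks behind unlabelled controls, so check each bottle's conversion and pair similar ones where possible.

Plot each candidate's abundance against density first. Then remove rare taxa without regard to treatment, aggregate to genus and test one-sidedly for enrichment, reporting this reanalysis as exploratory. Targeted qPCR on stored fractions can confirm shifts. If none appears, repeat with five or six replicates, harvested at matched mineralisation.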